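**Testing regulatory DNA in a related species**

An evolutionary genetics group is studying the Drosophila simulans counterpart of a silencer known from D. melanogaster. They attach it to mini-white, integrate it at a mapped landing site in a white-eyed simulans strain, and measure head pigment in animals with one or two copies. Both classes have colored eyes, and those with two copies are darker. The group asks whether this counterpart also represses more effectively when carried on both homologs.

The essential comparison is with the empty reporter at the same landing site. In melanogaster, homozygosity can raise mini-white pigment well beyond twofold, depending on position. A test line can thus darken, or double exactly, despite substantial pairing-sensitive silencing (PSS). The evidence for this excess is narrow, and its size in simulans should be measured directly.

1. Establish a control by integrating the same construct, minus the silencer, at the same site in the same strain.
2. Rear heterozygotes and homozygotes of each line. Measure replicate extracts from animals of one age and sex, pooling 30 to 50 heads so that pale genotypes are detectable.
3. Find the repression index, control pigment divided by test pigment, for each zygosity. Values over 1 show repression, and values under 1 show activation.
4. Divide the test line's heterozygote/homozygote ratio by the control's, including the uncertainty of all four means. This is the PSS score. Values close to 1 show little or no PSS, and values clearly greater support it. For illustration, a threefold test rise against a twelvefold control rise would score 4.
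5. Present all four means and both indices, because a change in either zygosity alters the score. Flag readings near background as imprecise.
6. Cross both lines into a Polycomb mutant background, including transgene homozygotes because heterozygotes may not respond. Only the test line should darken. If no suitable mutant is available, leave Polycomb dependence open.
7. Repeat at several sites with their own controls before concluding that the species differ, since a functional element can score near 1 at an unfavorable site. Test any sequence changes at two or more sites with strong PSS, and rely on consistent effects.

Without a position-matched control, as with random insertions, report pigment and assign no score. Paler homozygotes would still be qualitative evidence of PSS. The assay concerns reporter output in adult eyes and cannot establish conserved function at the native gene.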